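A bacterial geneticist naturally assumes that a gene still in frame makes a working enzyme. But lengthen a repeat within it by three bases, and you add an amino acid while preserving the frame. That can abolish detectable activity, and nobody knows why.

Likewise, a malaria researcher who finds parasite cysts in a mosquito's gut expects it to become infectious. At high temperatures, though, most such infections can fail to reach the salivary glands, where parasites must be to pass on in a bite.

The mechanisms are unrelated, but each person has mistaken a prerequisite for the result.

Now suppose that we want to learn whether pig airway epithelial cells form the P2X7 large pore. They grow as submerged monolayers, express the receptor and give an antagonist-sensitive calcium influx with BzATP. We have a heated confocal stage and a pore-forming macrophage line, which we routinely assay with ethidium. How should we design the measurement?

The temptation is to borrow a convenient indicator from a system where it happens to track the full function. Elsewhere, the indicator may survive while the function fails. Ethidium would be our reading frame or gut cyst, and we could credit these cells with passing large molecules when they pass only small ones.

For pig airway that is just a suspicion. But corneal epithelial cells can stain with ethidium as often as a pore-forming control while keeping out TO-PRO-3, so ethidium by itself proves too little.

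Test both dyes separately on airway cells and macrophages, with vehicle, agonist, and agonist plus antagonist. Take frames every few seconds for 20 minutes or more at 37°C, and compare when uptake begins. A canonical pore should admit both dyes unless blocked. If the macrophages admit both and the airway cells only ethidium, report no detectable large pore under those conditions.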